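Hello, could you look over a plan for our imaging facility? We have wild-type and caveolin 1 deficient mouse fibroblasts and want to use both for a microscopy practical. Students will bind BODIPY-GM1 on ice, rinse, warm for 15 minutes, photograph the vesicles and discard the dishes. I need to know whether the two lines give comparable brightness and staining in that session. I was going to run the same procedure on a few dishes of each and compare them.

Your proposed trial is the right one. A short incubation would be inadequate for asking whether caveolae affect eventual glycosphingolipid sorting, since that defect develops over hours of lipid excess. Your dishes are discarded after 15 minutes, and you only need to know how they look up to that point.

1. Plate the two lines at equal density and label them from one batch of probe.
2. Keep a dish of each on ice after rinsing, and measure background-corrected brightness per cell.
3. Warm the others to 37 °C for 15 minutes, staggering them so that each is photographed on time.
4. Use identical microscope settings, and compare brightness and vesicle distribution.
5. Repeat on another day.

I would expect similar labeling and similar early patterns, probably because routes other than caveolae carry most of the initial uptake. Experience differs between laboratories, though, so let your own trial confirm the match. If it does, use either line for the practical with the procedure unchanged.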